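People measuring autophagy naturally expect a breakdown inhibitor to change reporter spot counts only where that recycling pathway runs. Yet prolonged treatment can change them in cells that lack it, possibly through other disturbances. A convincing response therefore doesn't prove that the intended process produced it.

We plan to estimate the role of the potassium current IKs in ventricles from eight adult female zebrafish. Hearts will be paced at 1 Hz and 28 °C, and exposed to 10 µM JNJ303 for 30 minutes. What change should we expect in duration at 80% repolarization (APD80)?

Here too, everything that follows one inhibitor would be counted towards one process. Prolongation from any other current is the equivalent of spots without autophagy, and would overstate IKs.

Expect about 16%, probably off-target, because JNJ303's IC50 on zebrafish Kv7.1/KCNE1 is above 100 µM. Shortening the exposure, which can rescue the autophagy assay, won't make it an effective blocker. Use these checks, remembering that the evidence is limited and small effects can be missed.

1. Include time-matched controls and a 100 µM chromanol 293B group.
2. Calculate APD80 − APD25. Expect roughly 25 ms of growth with chromanol, and none detectable with JNJ303.
3. In further hearts, block IKr with 10 µM E4031 for 30 minutes, then add each drug from a stable baseline. Expect only chromanol's effect to grow, roughly doubling.
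4. Credit IKs only when a drug passes both checks and blocks the zebrafish channel.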